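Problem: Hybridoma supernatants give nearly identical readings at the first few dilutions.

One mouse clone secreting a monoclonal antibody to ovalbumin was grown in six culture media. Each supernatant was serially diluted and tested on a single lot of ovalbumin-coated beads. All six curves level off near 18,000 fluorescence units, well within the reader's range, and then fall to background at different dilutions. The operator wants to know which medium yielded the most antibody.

Solution: Fit each curve and rank the media by EC50, expressed as the reciprocal dilution at the midpoint. The largest value indicates the most antibody.

EC50 can mislead when samples level off at very different heights, as polyclonal plasma can, because it discards those heights. Here, one monoclonal antibody reaches the same plateau in every supernatant, so its concentration simply moves the curve sideways. The matching early readings reflect that common ceiling and cannot separate the media. Confirm that dilutions bracket each midpoint, and report the EC50s as usual.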